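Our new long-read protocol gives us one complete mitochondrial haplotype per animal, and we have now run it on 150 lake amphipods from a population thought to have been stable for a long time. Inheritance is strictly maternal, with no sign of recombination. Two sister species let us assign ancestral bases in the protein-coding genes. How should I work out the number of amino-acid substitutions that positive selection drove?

Most people would take variants at 15–75% and calculate a = kA − kS × R. Here kA and kS are non-synonymous and synonymous substitutions, and R is non-synonymous polymorphisms/(synonymous polymorphisms + 1). But mitochondria sweep as whole molecules, fixing mildly harmful passengers. High-frequency variants carry that signal, so removing them tends to inflate a.

Split your unfixed derived variants into low (below 15%), medium (15–75%) and high (above 75%) classes. Within each, average i times the number of variants in exactly i animals, including zeros, to get WA (non-synonymous) and WS (synonymous). Calculate these, bootstrapping whole haplotypes:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

If D1 is clearly positive and a positive 15–75% estimate supports sweeps, include everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so keep 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection regardless of D1, and both windows may badly underestimate.

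These rules come from constant-size simulations, so report both windows to show how much the choice matters.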